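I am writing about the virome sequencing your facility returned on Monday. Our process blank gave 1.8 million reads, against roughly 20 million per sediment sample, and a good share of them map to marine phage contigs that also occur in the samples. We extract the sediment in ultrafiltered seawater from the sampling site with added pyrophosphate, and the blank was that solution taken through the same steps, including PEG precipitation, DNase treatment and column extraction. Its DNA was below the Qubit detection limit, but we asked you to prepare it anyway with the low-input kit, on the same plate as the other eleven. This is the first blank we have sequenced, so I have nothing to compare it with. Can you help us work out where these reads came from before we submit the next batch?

The two main suspects are your ultrafiltered seawater and carryover from neighbouring samples, and I would check the seawater first. Cutoffs are nominal and pore sizes vary, so even an intact membrane may pass some virus, particularly if rated at several hundred kDa. Any site phages that passed the filter would be precipitated by PEG and protected from DNase. Low-input libraries amplify traces, so 1.8 million reads does not mean your samples are 9% contaminated.

Deduplicate the blank's reads, then compare its contig abundances with each sample.

1. A distinct marine profile points to the seawater. Check the filter's cutoff, integrity-test it and refilter at 30 kDa with clean tubing, or switch to artificial seawater.
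2. A profile matching an adjacent well or extraction neighbour suggests cross-contamination. Space samples apart and open tubes individually.
3. A profile resembling the whole pool suggests index misassignment, although that alone rarely yields so many reads. Ask us to confirm the plate layout and whether unique dual indexes were used.

Before the next batch, submit the seawater solution and an artificial seawater version, both fully processed, plus an extraction blank, and request a library water control. These will show where the material enters. For a quicker answer, run qPCR for two or three shared contigs on those controls and any remaining original blank extract.

For the current data, flag contigs with comparable or higher relative abundance in the blank. Removing everything shared would discard real sediment phages.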